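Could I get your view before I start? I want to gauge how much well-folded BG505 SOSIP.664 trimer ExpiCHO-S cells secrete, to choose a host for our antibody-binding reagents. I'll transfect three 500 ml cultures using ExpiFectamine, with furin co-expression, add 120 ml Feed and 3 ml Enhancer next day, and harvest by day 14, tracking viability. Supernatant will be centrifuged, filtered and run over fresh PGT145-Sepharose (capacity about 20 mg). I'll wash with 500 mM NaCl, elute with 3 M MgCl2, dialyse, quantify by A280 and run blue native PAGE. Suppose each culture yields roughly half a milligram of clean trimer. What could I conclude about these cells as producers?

It helps to follow a trimer from secretion to the column. It spends days in warm medium containing your Feed and Enhancer, and centrifugation and filtration leave their soluble ingredients with it. To be captured, it must then present its positively charged apex to PGT145's long, acidic, sulfated binding loop.

That step worries me. Supplements for dense CHO cultures can contain anti-clumping polyanions such as dextran sulfate, which are well suited to covering that apex. The formulations are proprietary, but additions made after transfection are natural suspects, since polyanions interfere with cationic transfection reagents. As a rough estimate, tens of milligrams per litre would be around micromolar, against tens of nanomolar trimer, which is enough to mask most of it. A perfectly folded trimer would then flow straight through. Your 500 mM salt wash comes too late to help, and spare column capacity cannot be relied on to overcome a covered epitope. The fraction that did bind would still look clean on blue native PAGE.

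The trimer could also deteriorate during the long culture or in 3 M MgCl2. However, BG505 SOSIP.664 is stable and normally tolerates that elution, so with good viability and prompt dialysis I would expect only modest losses there.

Half a milligram, or about 1 mg/L, is therefore only a lower bound, and I think it would probably understate secretion substantially because of poor capture. I wouldn't reject these cells on it. Keep the flow-through and pass it over 2G12, which binds glycans away from the apex, then use size exclusion and test the recovered trimer for PGT145 binding. Before the large runs, spike purified trimer into buffer and into mock-culture supernatants with and without Enhancer and Feed, and compare PGT145 recovery. If a supplement suppresses it, replace that supplement or compare hosts using 2G12 plus size exclusion.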